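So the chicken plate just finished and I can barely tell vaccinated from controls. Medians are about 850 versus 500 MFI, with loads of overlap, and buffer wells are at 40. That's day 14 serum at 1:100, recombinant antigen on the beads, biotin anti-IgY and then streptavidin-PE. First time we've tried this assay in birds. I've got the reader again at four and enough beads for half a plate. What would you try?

I'd dilute the serum further and strengthen the diluent. Controls at 500 against buffer at 40 point to serum background, and chicken serum is often sticky.

For four o'clock:

1. Pick three vaccinated birds and three controls, and spin the sera at 10,000 g for five minutes.
2. Test each at 1:100, 1:400 and 1:1,600, in both your current diluent and PBS with 1% BSA, 0.05% Tween 20 and an extra 0.35 M NaCl. Preincubate for 30 minutes if time allows. That takes 36 wells.
3. Use six wells for those sera at 1:100 on BSA-coupled or blocked, antigen-free beads, if available.
4. Fill the last six with diluent blanks and any known positive serum.

Choose the condition with the best vaccinated to control ratio, even if the signals drop.

If antigen-free beads are also bright, it's general stickiness, so try casein as the blocker next. If only antigen beads are bright, suspect antibodies to expression host contaminants. For an E. coli product, preabsorb sera with E. coli lysate. Maternal antibody is also possible in young chicks, which prebleeds would help reveal.

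If the controls come down but the groups still overlap, day 14 may simply be early. Check the same sera by ELISA, and test day 21 to 28 or post-boost bleeds.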